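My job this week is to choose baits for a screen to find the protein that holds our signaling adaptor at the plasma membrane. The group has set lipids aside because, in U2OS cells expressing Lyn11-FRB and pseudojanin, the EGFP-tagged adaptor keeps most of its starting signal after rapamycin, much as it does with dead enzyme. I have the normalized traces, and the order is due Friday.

A bait list written today could send us hunting for a protein partner when PI(4,5)P2 was never excluded. Lyn11-FRB itself can lower membrane localization, equally in both enzyme groups, and normalization conceals the lower start.

Before ordering, I need raw L = 100 × M/(M + C), using mean membrane and cytosolic intensities, for adaptor alone, with anchor, and with everything. Expression, total DNA and timing must match, with lipid sensors in other wells. Free EGFP supplies the floor. Supposing that floor were 14 and our baseline 18, total release would leave 100 × 14/18, nearly 80%. That would pass for keeping most of the signal.

I also want roughly 14 hours of constitutive 5-phosphatase IV without anchor, compared with inactive enzyme and adaptor alone. Sensors must confirm PI(4,5)P2 loss with phosphatidylserine preserved. If only active enzyme displaces the adaptor, vesicle binding assays come before the screen.

Anchor interference is sparsely documented and may not apply here. If baselines agree and both depletions leave the adaptor in place, I'll order.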